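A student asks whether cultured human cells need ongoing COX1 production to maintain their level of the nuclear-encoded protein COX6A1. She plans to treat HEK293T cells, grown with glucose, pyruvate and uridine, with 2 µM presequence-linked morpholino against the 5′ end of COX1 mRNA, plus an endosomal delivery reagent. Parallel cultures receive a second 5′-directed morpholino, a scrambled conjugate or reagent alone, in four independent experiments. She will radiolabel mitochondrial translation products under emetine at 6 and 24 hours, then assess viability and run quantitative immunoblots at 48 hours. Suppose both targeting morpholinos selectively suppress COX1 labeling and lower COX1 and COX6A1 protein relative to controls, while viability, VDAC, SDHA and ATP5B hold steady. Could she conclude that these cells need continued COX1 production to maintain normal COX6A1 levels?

The first thing to establish is whether the morpholino reaches its target. It must escape endosomes and cross both mitochondrial membranes, and it could be stranded at either stage. A presequence alone would not guarantee delivery, but she measures the intended consequence directly. Selective loss of COX1 labeling with two targeting sequences, while other mitochondrial products are still made, is hard to explain by general damage to mitochondrial translation. Emetine is confined to the labeling assay and applied to the controls too, so it cannot explain the differences at 48 hours.

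COX6A1 could also be lost for reasons unrelated to COX1. It is made in the cytosol and imported, so a presequence conjugate might compete with it for entry. However, the scrambled conjugate should impose the same burden, and steady SDHA and ATP5B offer further, if less sensitive, evidence against a broad import defect. Stable VDAC argues against loss of mitochondrial mass. Accidental binding to the COX6A1 transcript is unlikely to be shared by both morpholinos. Metabolic collapse is also a poor explanation, since viability holds and glucose, pyruvate and uridine support cells with impaired respiration.

The likeliest fate of the missing protein is degradation. COX1 forms the core around which complex IV assembles, and COX6A1 joins late, so without new COX1 it has fewer places to settle while existing complexes are diluted by cell division. Her blots cannot distinguish that route from reduced synthesis or import secondary to complex IV loss. Each of those would still be a dependence on COX1 production, though, and her claim specifies no mechanism.

Given those results, I think she could conclude that these HEK293T cells need continued COX1 production to maintain normal COX6A1 levels under the conditions tested. I am fairly confident that the risk of a misleading artifact is low, and I would have her go ahead as planned.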